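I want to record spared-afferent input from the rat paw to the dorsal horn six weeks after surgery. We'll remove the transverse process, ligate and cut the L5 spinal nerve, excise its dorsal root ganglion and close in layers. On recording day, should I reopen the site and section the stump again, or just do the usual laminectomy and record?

Six weeks is long enough for a severed connection to repair itself, so the question is reasonable. After ligation and transection alone, L5 sensory axons can pass around the suture in a thin, translucent nerve. They conduct from the sciatic by two weeks and reach the paw by three to four, so later responses can't be called purely spared until that route is checked or cut.

Regeneration needs a surviving cell body, though, and your operation takes out the ganglion containing the L5 sensory neurons. There will be nothing to rebuild that sensory path from paw to cord. Reopening the site would add dissection and anesthesia time without removing any paw input.

Take your second option. Do the normal laminectomy, record, and attribute the paw-evoked responses to afferents of the remaining segments.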